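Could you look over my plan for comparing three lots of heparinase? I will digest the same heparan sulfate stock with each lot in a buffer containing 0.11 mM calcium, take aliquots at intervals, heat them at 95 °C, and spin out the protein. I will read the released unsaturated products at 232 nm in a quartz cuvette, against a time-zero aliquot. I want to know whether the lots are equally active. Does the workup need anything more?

Your workup is sufficient. Calcium-containing digests need extra handling when they are headed for an amide column and a mass spectrometer. In that setting, experience at the bench is that the column loses separation relatively quickly unless EDTA is added. The reason may be free calcium, or it may be metals in the column and LC hardware that bind the disaccharides.

You are reading absorbance in a cuvette, so neither explanation has anything to act on. Your samples meet no column or LC flow path, and there is no separation to lose. Heat stops the enzyme, which is all you need from that step.

Run the three lots at the same temperature, substrate concentration and nominal enzyme amount. Heat each aliquot for 10 minutes, centrifuge it, and read the clear supernatant against its time-zero blank. Plot absorbance at 232 nm against digestion time, fit the early linear portion, and compare the three slopes to rank the lots.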